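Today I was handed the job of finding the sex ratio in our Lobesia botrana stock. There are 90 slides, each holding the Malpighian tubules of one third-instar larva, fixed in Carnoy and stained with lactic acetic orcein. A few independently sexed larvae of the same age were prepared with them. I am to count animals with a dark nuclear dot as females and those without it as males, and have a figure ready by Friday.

Before counting, I should ask whether a female could lack the dot in this material. It consists of condensed W chromosome copies, and in this species it can become tiny or vanish in the very large nuclei of fifth instars. In adults it breaks into pieces. A box of slides from mature larvae would leave me unable to interpret the blanks.

These are third instars, though. Their nuclei are of lower ploidy, and this is the age at which females show the dot clearly. I can follow the instructions as given.

I will start with the reference slides to confirm the staining and get my eye in. Then I will go through many of the oval nuclei on every slide. A dot that recurs means female, even if it is small, and well-stained nuclei that all lack it mean male. If all 90 are readable, my answer is the female count divided by 90, with a binomial interval. I need no further dissections and no correction, so Friday is realistic.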